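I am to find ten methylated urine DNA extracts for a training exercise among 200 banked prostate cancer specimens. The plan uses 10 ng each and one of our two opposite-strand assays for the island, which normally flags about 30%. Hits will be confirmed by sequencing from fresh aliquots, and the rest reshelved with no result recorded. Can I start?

Carryover contamination is the obvious fear, but confirmation from fresh aliquots covers it. I do notice that I'm reading one target in sparse, fragmented material, where different targets probably reach the tube by separate luck. In urine, a second region or strand often picks up quite different patients, so one assay understates what the pair could detect.

That may well happen here, but it matters only if I interpret negatives, report a rate or run short of positives. I'm recording no negatives or rates, and I expect about 60 hits when I need ten. An overlooked extract simply stays in the freezer. I'll run the single assay as planned, confirm the hits, and stop at ten.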